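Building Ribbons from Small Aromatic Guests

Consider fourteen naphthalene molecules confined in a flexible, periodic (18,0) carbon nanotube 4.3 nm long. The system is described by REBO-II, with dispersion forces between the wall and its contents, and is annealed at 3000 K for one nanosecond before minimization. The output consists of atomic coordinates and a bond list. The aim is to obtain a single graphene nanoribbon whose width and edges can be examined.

Hydrogen plays two opposing roles in this system. Some must leave before rings can fuse, but enough must remain to cap the ribbon's edges. Default parameters release too little, higher temperatures endanger the tube, and aggressive dehydrogenation favors cages or inner tubes.

The remedy is a modest weakening of C–H bonds, to about 3.8 eV. In their attractive term, B·exp(−βr), replace β = 1.4344 Å⁻¹ with 1.54 Å⁻¹. Never delete the liberated atoms, which are needed for recapping.

Because the workable interval can be as narrow as 0.01 Å⁻¹, anneal at each hundredth from 1.50 to 1.57. Judge the products on three criteria together: hexagons should be plentiful, guest atoms should lie on average about 0.7 Å from their best-fit plane, and roughly 40 hydrogens should remain bound to these 140 carbons. Increase β when hydrogen-laden fragments survive, and decrease it when uncapped carbon rolls up.

Dependence on starting arrangement is unknown, so confirm the choice with fresh packings. A ribbon obtained by such tuning is no evidence that real naphthalene prefers this product.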